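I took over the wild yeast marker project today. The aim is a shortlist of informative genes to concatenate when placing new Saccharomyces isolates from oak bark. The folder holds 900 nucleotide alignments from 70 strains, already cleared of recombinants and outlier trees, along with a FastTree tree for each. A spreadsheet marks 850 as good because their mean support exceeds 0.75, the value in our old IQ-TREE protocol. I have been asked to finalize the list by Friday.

I need to rescore these genes in IQ-TREE before trusting that spreadsheet. The 0.75 belongs to SH-aLRT, and FastTree's SH-like numbers come out much higher, so "good" may currently exclude only the very worst genes.

I'll start with about 50 representative alignments and run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. My score will be the mean over internal branches, zeros and all, divided by 100. I don't know how large the gap is in yeast, and this will show me.

If the cluster has room, I'll simply finish all 900 that way and keep 0.75. Otherwise I'll use double-precision `FastTree -nt -gtr -gamma` and find the cutoff, presumably higher, that best mimics IQ-TREE's verdicts on my sample. That shortcut is unproven, so I'd check it on fresh genes and abandon it if the programs order them very differently.

Afterward I'll compare concatenated IQ-TREE trees from the shortlist and the whole set. Friday's list will carry the program, models, cutoff and share retained.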